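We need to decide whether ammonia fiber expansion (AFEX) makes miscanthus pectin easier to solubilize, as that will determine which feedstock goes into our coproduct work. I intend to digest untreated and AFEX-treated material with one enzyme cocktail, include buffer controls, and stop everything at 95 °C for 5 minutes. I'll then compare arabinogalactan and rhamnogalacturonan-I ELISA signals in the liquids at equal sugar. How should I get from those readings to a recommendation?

Before comparing feedstocks, find out whether your stop lowers the signals from untreated miscanthus. Heat half of a set of duplicate digests and controls, chill the rest, clarify, and read both epitopes at equal sugar.

Un-pretreated corn stover and switchgrass in buffer alone lose much of both soluble signals on heating, probably through precipitation of proteins carrying the glycans. After AFEX, those grasses retain most of their soluble arabinogalactan signal even in boiled digests. Should your untreated digests prove sensitive, you could credit ammonia with a difference made by the heating block. Include AFEX pairs as well, since you are using another grass and also want rhamnogalacturonan-I.

If the signals fall, see whether 5 minutes on ice, cold clarification and freezing will serve. The cocktail stays intact and might resume digestion on the drying plate, so verify that adding it to a clarified control just before coating alters neither reading.

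Base your recommendation on heated samples only if the pairs match. Otherwise, once the enzyme check passes, run both feedstocks and all controls cold.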